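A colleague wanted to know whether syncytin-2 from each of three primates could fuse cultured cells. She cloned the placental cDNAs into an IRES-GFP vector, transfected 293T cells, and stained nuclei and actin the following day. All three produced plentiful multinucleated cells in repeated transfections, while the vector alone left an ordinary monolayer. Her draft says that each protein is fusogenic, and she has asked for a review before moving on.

The statement stands as written. An IRES-GFP cassette becomes a concern when a candidate appears inactive or when activities are ranked, since it can conceal weak fusion despite good fluorescence. Those calls need the untagged coding sequence expressed by itself. Here, however, every candidate clearly fused cells, the vector control did not, and her question was only whether fusion occurs. There is no negative for the cassette to explain. She should present the images beside the control and proceed without building further plasmids.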